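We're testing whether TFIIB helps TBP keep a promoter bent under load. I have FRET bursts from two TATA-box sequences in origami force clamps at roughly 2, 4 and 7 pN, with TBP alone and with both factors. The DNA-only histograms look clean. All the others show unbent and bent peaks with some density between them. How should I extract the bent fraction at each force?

The standard move is to float three Gaussians and treat everything protein adds as bending. That overlooks density which needs protein and origami together, and counting it inflates bending most where bending is rare.

Start by measuring both labelled promoters off the origami: alone, with TBP, and with both factors. Keep buffer, concentrations and burst selection unchanged. This is the decisive control, and it shows where each real bent peak lies, even if one falls mid-range. Also cut the spring strand to make a zero-force clamp.

If the extra density is absent off the origami but persists across forces, promoters and factors, including at zero force, assign it to background. Use one Gaussian for DNA-only data. Elsewhere use unbent and bent Gaussians plus a middle one whose area is fixed from your best-separated normalised histograms. Report f = A_bent/(A_bent + A_unbent), describe the background separately, and check both the residuals and whether TFIIB's effect survives other plausible fixed areas.

If the density shows on linear DNA, or responds systematically to force or TFIIB, don't constrain it. Look into dye effects, fast exchange or an actual intermediate.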